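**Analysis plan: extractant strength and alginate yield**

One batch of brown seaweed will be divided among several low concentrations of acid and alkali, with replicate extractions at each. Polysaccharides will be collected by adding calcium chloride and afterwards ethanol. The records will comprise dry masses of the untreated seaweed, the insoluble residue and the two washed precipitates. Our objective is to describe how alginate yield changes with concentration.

Measure the sugars in both precipitates before calling either one alginate. At the lowest concentrations, the calcium pellet may consist largely of other substances and carry more fucose than mannuronic acid. Taking its mass as alginate risks a severalfold overestimate, perhaps an order of magnitude. Meanwhile, real alginate may turn up in the ethanol fraction.

Hydrolyse subsamples of all four solids with sulfuric acid (72%, 30 °C, one hour, followed by 4%, 121 °C, one hour). Include an alginate control in each run. Quantify mannuronic acid, guluronic acid, fucose and glucose on an anion-exchange column, and record ash on separate subsamples.

Divide each uronic acid mass fraction by its recovery in the control, sum the two, and multiply by 0.907 to convert to polymer. For each precipitate, plot 100 × this value × precipitate mass ÷ untreated dry seaweed mass against concentration.

Verify that the precipitates together contain no more of any sugar than the seaweed lost, working in grams. Expectations about the overestimate rest on limited evidence, so tabulate total solids beside measured alginate to establish it here.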